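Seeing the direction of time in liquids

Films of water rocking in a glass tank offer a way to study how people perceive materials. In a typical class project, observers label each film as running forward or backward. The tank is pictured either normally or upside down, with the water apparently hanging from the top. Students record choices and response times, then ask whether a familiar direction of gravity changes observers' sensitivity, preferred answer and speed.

Show the two orientations in separate runs with a break between, reversing their order for half the observers. Keep playback direction balanced and random throughout.

Hanging water looks wrong in either playback direction. If it appears unpredictably among normal views, that wrongness may leak into "backward" answers, and the switches may delay responses. Separate runs should limit both artifacts without erasing a true difference in sensitivity.

The explanation is tentative and comes from face perception. A class can test it for liquids by randomly allocating observers to mixed or separate runs with equal trial counts.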